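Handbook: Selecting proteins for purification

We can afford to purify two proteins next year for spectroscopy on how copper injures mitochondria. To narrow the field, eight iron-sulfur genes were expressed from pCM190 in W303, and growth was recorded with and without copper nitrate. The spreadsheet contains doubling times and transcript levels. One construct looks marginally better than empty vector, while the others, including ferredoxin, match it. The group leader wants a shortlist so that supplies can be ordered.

A growth advantage arises when the added protein relieves a shortage that is holding the cell back. W303 has functional Hap1, a respiratory gene regulator, and may have enough reserve that even a damaged protein is never in short supply. A shortlist drawn from this spreadsheet could therefore omit the real target. Rebuild it before ordering.

1. **Transfer all eight constructs and empty vector into BY4741.** This matters most, because its mild Hap1 defect can make protection visible. Avoid derivatives lacking SOD2 or methionine sulfoxide reductases, in which the benefit can be reversed or lost.
2. **Grow them in supplemented yeast nitrogen base with 2% glucose and no doxycycline.** Expression stays on, and cluster assembly is essential even on glucose. Respiratory medium might change which target is limiting.
3. **Titrate copper nitrate on the vector control.** Try 0.6–1.1 mM, aiming for a doubling time near seven hours, which leaves room for improvement.
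4. **Start exponential cells at OD600 0.1 and 30°C.** Include copper-free cultures to reveal plasmid burden, and perform at least three independent experiments.
5. **Score each construct.** Calculate rate as ln(2)/doubling time, subtract the vector rate, and divide by fold overexpression from fresh qRT-PCR. One promoter does not express all genes equally.
6. **Test weakened alleles of hits and important negatives.** At a barely inhibitory dose, these can expose a target even in W303.
7. **Retest hits with HAP1 restored.** This checks background dependence, for which the evidence is thin and confined to ferredoxin with copper. Loss of protection does not disqualify a candidate.
8. **Measure damage, since pathway neighbors can also protect.** Preload cells with iron-55, wash, and incubate with or without copper. Immunoprecipitate each protein and count its label, allowing for protein recovery.
9. **Choose the two proteins.** Favor those that lose iron and whose overexpression restores a downstream function, such as Rli1-dependent ribosomal subunit export, because that ties the damage to an essential process.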